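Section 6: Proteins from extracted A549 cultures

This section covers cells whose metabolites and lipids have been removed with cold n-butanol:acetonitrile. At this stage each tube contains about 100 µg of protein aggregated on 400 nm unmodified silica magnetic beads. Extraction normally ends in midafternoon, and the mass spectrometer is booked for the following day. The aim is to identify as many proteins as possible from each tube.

1. Suspend the beads in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide, which reduce and alkylate cysteines.
2. Shake with 10 µg of heat-stable rapid trypsin for 40 minutes at 60 °C and 1,000 rpm. Expect about a quarter more proteins than standard trypsin yields overnight at room temperature.
3. Stop digestion by adding 50 µL of 2.5% trifluoroacetic acid to the recovered supernatant, then desalt.
4. Because evidence is limited, verify the gain by protein counts in quadruplicate. Missed cleavages overlook protein left on beads and can favor the poorer digest.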